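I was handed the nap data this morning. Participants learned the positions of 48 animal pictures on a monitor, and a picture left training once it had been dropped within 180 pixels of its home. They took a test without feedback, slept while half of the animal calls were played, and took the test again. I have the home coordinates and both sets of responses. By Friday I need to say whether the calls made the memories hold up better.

What would a call actually bring to mind? Someone who kept putting the owl 120 pixels too far left passed training anyway, so that position probably became their memory. A hoot contains nothing that could correct it. If cueing works, I should expect it to hold the owl at their spot.

Now suppose an uncued owl slides 50 pixels upward from there. Its distance from home goes from 120 to 130, so I would see a fifth of the movement. Neither subtracting nor regressing out the pre-nap error recovers the rest, because direction is already gone. I need the distance between the two responses themselves.

1. A guess is a useless anchor, so I will drop pictures whose pre-nap error is more than two standard deviations above that person's mean. I will then match the cued and uncued sets on pre-nap error.

2. I will record drift, sqrt((x_post − x_pre)² + (y_post − y_pre)²), as my primary outcome now. Error, sqrt((x_post − x_home)² + (y_post − y_home)²), will be secondary.

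3. Before looking at cue labels, I will confirm that most people have lower mean drift than mean error. If they do not, the pre-nap misses may be mainly response noise, and I will lead with error.

4. I will take uncued minus cued mean drift for each sleeper and run a one-sample test against zero. A positive difference means the calls steadied memory.

5. To see how much wild guesses contribute, I will fit a two-dimensional Gaussian plus a flat density of 1/screen area, pooling people if necessary. Responses more probably from the Gaussian count as remembered. I will compare cued and uncued rates, centering first on the pre-nap response and then on home.

Friday's summary will show both outcomes, since an owl can stay firmly in the wrong place. The evidence that drift detects cueing better is slim, so I would have to compare the two effects directly before claiming that.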